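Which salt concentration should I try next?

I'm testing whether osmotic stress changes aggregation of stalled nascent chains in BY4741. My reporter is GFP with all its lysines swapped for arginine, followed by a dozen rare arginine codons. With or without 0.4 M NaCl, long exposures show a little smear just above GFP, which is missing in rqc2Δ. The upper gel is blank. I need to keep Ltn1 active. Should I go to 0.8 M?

Best answer: Change the reporter before the salt. Your smear indicates CAT tailing, which can occur without visible aggregates. GFP accumulates poorly once its lysines are gone, so those blank lanes say little about stress.

You need a carrier that survives the swap. Take the Protein A ZZ domain with an HA tag, convert all lysines to yeast-preferred arginine codons, and check the junctions for stray lysines. Put a hammerhead ribozyme after it, then in-frame GFP, with no stop between them. Ribosomes will stall at the cut end.

Make a lysine-containing twin, plus a version of each that stops before the ribozyme. Those two stop controls should be about equally strong, or your carrier is suspect.

Spin extracts at only 1,000 g for five minutes, boil in SDS, and probe the entire gel, including the stack, for HA. Aggregates form a slow, Rqc2-dependent smear, whereas a sharp fusion band comes from uncleaved message. See that smear in unstressed cells before adding salt.

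The evidence is qualitative and doesn't separate carrier from stall trigger, so adopt both.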